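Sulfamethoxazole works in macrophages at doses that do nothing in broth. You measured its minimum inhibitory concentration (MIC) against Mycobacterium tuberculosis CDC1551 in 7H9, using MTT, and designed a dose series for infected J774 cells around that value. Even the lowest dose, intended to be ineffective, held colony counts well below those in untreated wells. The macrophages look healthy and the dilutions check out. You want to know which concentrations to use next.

The likely cause is that your broth lacks vitamin B12, which intracellular bacteria appear to get from their host. CDC1551 carries a truncated MetH, so it relies on MetE to make methionine and regenerate usable folate. B12 shuts down MetE production. Folate is then stranded in its methylated form, and far less sulfonamide is needed. Repeating the MIC in ordinary 7H9 would miss this again.

1. Confirm your stock's metH genotype. Add a strain with working MetH, such as H37Rv, and a complemented CDC1551 control if you have one.

2. Make 7H9 at 4.7 g/L with albumin at 5 g/L, dextrose at 2 g/L, NaCl at 0.85 g/L, 0.2% glycerol and 0.05% tyloxapol.

3. Set up the decisive comparison for every strain: no supplement, B12 alone, and B12 with 1 mM L-methionine. Try 1 µM cyanocobalamin first, protect it from light, and titrate to a stable MIC. You need to verify the effect in this base.

4. Reserve wells without drug in each condition. B12 can halt CDC1551 by starving it of methionine, and no MIC is valid unless these wells grow.

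5. Seed about 10,000 washed bacteria per well across twofold sulfamethoxazole steps spanning roughly 0.03–64 µg/mL. Keep the low end, since the MIC may fall by one or two orders of magnitude. Incubate for seven days at 37°C, then read with MTT.

6. Compute fold sensitization as MIC without B12 ÷ MIC with B12. It should be large only where MetH is defective. If methionine fails to restore the original MIC, starvation alone is unlikely to explain it.

7. Extend the macrophage doses down past the B12 MIC. Retain 10% fetal bovine serum as a B12 source, and plate treated and untreated infections of both genotypes at 0 and 72 hours.

Claim broader activity only if the intact strain responds. The evidence is limited to a few laboratory models, and methylfolate buildup is inferred in tuberculosis, so draw no clinical conclusions.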